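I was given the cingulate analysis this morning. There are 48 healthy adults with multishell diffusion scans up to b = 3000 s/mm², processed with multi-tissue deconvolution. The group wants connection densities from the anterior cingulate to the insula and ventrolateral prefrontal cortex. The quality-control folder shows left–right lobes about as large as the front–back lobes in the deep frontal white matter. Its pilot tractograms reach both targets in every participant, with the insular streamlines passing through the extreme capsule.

My first question is whether streamlines can get across the deep frontal white matter. These connections go missing when the big anterior–posterior bundles overwhelm the lateral orientation and carry streamlines away. If I saw that pattern along with scarce lateral streamlines, I would divide the amplitudes there by their across-subject standard deviations, direction by direction, before tracking.

Here the lateral lobes are already strong, and both pathways appear in everyone along the expected course. The cause of that failure is absent, so I will use the distributions as they are. Reweighting would alter the densities with no missing route to recover.

I will run probabilistic, anatomically constrained tracking from the cingulate with one set of parameters for all 48 people. I will count endpoints in each target and normalize them consistently. I will also look over deterministic trajectories, since probabilistic streamlines can stop early in the gray matter beside the narrow extreme capsule. Then I can hand over the table, describing its values as tractography estimates rather than axon counts.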